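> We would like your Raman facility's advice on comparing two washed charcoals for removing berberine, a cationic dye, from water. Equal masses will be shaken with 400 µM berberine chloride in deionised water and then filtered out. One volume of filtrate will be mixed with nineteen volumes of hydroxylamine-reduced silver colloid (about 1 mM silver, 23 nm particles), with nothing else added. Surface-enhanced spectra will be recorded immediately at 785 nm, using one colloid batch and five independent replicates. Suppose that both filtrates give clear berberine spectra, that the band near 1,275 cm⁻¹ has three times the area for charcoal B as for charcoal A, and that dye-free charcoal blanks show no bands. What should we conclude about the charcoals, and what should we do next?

My first reading is that B leaves three times as much berberine behind, making A the better adsorbent. That requires the signal to rise with concentration, and I should see whether this mixture guarantees it.

Charcoal bands are unlikely to explain the difference, given the blanks, and one colloid batch with five replicates deals reasonably with random variation. Fluorescence should be slight at 785 nm. Leached salts could alter the colloid without giving bands, although washing and twentyfold dilution make that a lesser worry.

But what produces the enhancement? Isolated 23 nm silver particles enhance weakly at 785 nm, so most of the signal must come from junctions in aggregates. No aggregating agent is added. I know these colloids are negatively charged, which means the cationic dye itself probably does the aggregating. The analyte then controls the number of hot spots as well as their occupancy.

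How much dye is there relative to surface? One millimolar silver is about 0.01 cubic centimetres of metal per litre, giving roughly 2.7 square metres at this diameter. At about one square nanometre per molecule, a monolayer takes around 4 µM. After dilution, the filtrates could supply anything up to 20 µM, so the possible range runs from sparse coverage to several times saturation.

Partial coverage should neutralise particles and let them stick together. A larger dose could coat them quickly and restabilise them, perhaps by reversing their charge, or drive them into large clumps that enhance poorly. The signal could therefore peak and then fall as concentration rises. B might be brighter because it removed more dye and brought its filtrate down towards that peak. Clear spectra and tight replicates would look the same on either side. I cannot show that this reversal happens here, but the numbers make it a serious risk.

I am confident that these spectra alone cannot rank the charcoals, let alone establish a threefold difference. Next I would measure both filtrates by absorbance near 345 nm, diluted into the linear range of berberine standards and read against the existing charcoal blanks, and rank them from that.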